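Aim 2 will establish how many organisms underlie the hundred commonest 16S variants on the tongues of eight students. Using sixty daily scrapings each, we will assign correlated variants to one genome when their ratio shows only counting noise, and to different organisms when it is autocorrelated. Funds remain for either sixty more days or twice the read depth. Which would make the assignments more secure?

Reviewer's comment: Both options buy precision on an indirect sign, one that either of the competing explanations can produce. When that is so, more data describe the sign better without revealing which explanation holds.

Your sign is the stability of a ratio. Unrelated bacteria can keep it flat, possibly because they depend on each other, and you would count one too few. Variants that share cells can let it drift, probably when strains with different copy proportions coexist, and you would count one too many. Extra days or reads might expose some false merges, but could also detect slight drift in true copies and create more false splits.

I would spend the money first on another kind of evidence, because noise-like residuals cannot confirm a shared genome and autocorrelated ones cannot refute it. Keep sixty days for nominating pairs. Then schedule analyst time to classify each sequence against an oral database and search whole genomes of both taxa and their relatives. Join tightly covarying variants present exactly at separate loci of one genome, and keep apart those that clearly belong to different taxa. Report other close pairs both ways. Reserve the remaining funds for sequencing isolates from the students themselves, wherever an assignment is critical to the aim.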